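What does a vaccine share with cat faeces? A vaccine may contain thimerosal, a preservative that rides into an antibody assay and distorts its response curve, possibly by injuring the test's proteins. Standards made without it give no warning.

Faeces contain substances that follow DNA through magnetic-bead purification and hinder PCR, so an infected cat can test clear. A chloroform and methanol wash lessens this. Both samples bring along something that spoils their own test.

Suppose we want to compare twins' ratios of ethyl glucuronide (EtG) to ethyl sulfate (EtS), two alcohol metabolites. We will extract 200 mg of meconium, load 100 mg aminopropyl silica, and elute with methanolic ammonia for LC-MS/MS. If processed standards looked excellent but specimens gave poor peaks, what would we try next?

When only real specimens disappoint, suspect their other ingredients, which can interfere where standards escape. Meconium impurities are our preservative or inhibitor, and methanolic ammonia carries them through. Either metabolite might read low, inventing a difference between twins.

We need a cleanup, as the faeces did, though its chemistry must be learned by experiment. Put the ammonia in acetonitrile: 1 mL of 5:95 ammonium hydroxide (25%)/acetonitrile takes off EtS, leaving EtG and impurities. Following that step, 1 mL of 1% formic acid in methanol washes out impurities while EtG holds. Rinse with methanol, dry, and release EtG with 1 mL of 3% acid. Keep the fractions apart until both are dry.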